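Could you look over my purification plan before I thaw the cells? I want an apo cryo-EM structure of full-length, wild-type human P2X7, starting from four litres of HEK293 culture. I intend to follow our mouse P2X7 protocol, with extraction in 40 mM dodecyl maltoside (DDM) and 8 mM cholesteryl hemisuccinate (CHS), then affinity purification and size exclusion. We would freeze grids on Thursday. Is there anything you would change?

Yes, extract in 40 mM DDM with about 17 mM CHS Tris salt. Unlike mouse P2X7, the human receptor prepared at low CHS can give good extracellular and transmembrane density with a faint or absent cytoplasmic domain. Your 8 mM won't necessarily fail, but the richer mixture gives human maps that include that domain.

Leave the later buffers as for mouse, with 1 mM DDM and 0.2 mM CHS for affinity purification, then 0.5 mM DDM without CHS for size exclusion. Standard 5:1 and 10:1 premixes supply much less CHS than this extraction calls for, so weigh out your own at roughly 2:1 DDM to CHS.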